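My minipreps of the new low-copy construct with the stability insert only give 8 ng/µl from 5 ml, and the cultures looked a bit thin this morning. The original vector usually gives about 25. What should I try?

I'd first try more cells, since thin cultures could explain much of a threefold drop with a low-copy plasmid. Grow three fresh colonies alongside the original vector, each in 10 ml of selective LB in a flask, and record OD600 at harvest. Double the resuspension, lysis and neutralisation volumes, load one column, and elute in 30 µl of buffer warmed to 60 °C. Measure by Qubit or gel, because a NanoDrop is unreliable at 8 ng/µl.

If yield per OD unit matches the original, you were just short of cells, so grow longer or use richer medium. If it remains lower, the insert may have reduced copy number, and a midiprep from 100 ml is the easy fallback.

If every clone grows poorly, the insert is probably a burden. Excess partition protein can destabilise a plasmid, while a toxin-antitoxin module can slow growth or kill cells that lose it. Try 30 °C, and look for a vector promoter reading into the insert, which a terminator would fix. Digest or sequence the preps, especially from any clone that suddenly grows well, as it may have a damaged insert.

If the problem persists and the insert is a type IA partition cassette, ParB may be spreading from parS and silencing replication or resistance genes. Flanking the cassette with lac operators and adding lacIq to the backbone may let LacI block this, so compare retention with and without lacIq, omitting IPTG.

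Meanwhile, keep what you have, because it's plenty for transformation or PCR.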